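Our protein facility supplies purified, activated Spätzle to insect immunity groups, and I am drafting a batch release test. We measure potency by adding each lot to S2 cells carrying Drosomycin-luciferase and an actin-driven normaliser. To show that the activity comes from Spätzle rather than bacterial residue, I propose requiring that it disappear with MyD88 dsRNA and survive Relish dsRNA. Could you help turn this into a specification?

Treating Relish as exclusive to Imd is customary, but it could make you reject clean lots. Spätzle-driven Drosomycin activity in S2 cells can itself depend on Relish as well as Dorsal. Base the specification on upstream components instead.

Start by calibrating with a trusted lot. Laboratories have not all obtained the same pattern, and added protein may behave differently from a transfected Spätzle construct. Compare dsRNAs against MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 and Kenny, expecting only the first three to remove most induction.

For each well, divide luciferase by the normaliser. Divide that ratio by the ratio for Spätzle-treated GFP dsRNA wells and multiply by 100. Buffer-treated GFP wells provide the floor. Use these values to set release limits.

Require each lot's activity to fall near that floor with MyD88 knockdown and to persist with Imd or Kenny knockdown. In parallel, show that the latter dsRNAs suppress an Attacin A reporter exposed to heat-killed E. coli for four hours. Hold a lot for investigation if its activity depends on Imd or Kenny. Sensitivity to Relish knockdown alone does not demonstrate contamination.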